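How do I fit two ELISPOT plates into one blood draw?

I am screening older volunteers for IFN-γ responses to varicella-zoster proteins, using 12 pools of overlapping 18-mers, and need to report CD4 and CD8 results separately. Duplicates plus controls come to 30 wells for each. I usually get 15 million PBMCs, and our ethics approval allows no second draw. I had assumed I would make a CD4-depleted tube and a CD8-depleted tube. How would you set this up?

Your two tubes would give 15 wells each, because half of each subset goes into the bin with the beads. You can get 30 each by pulling out the CD8 cells once and plating them, beads and all. They need no added antigen-presenting cells, probably because they present peptide to each other, and their counts roughly match those of CD4-depleted PBMCs.

1. Count your PBMCs, call that N, and adjust to 6 million/ml in PBS containing 2% serum.
2. Mix in washed anti-CD8 Dynabeads at five to ten per expected CD8 cell, and rock at 4°C for 20 minutes.
3. Put the tube on the magnet, transfer the supernatant, and magnetize that again. Spin down the free cells for your CD4 plate.
4. Give the bead-bound cells two washes and save them for your CD8 plate.
5. Take up each fraction in N/(5 million) ml of culture medium, which is 3 ml for you. Dispense 100 µl per well.
6. Add each peptide to a final 3.3 µg/ml for CD8 cells and 0.33 µg/ml for CD4 cells.
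7. Develop after 24 hours and express counts per 500,000 starting PBMCs.

The choice of bead and the two doses matter most. CD4 cells selected on beads may give only a third of their usual spots, and the CD8 dose can cost them about as much. Meanwhile, CD8 responses to 18-mers can disappear at the CD4 dose.

The evidence is narrow, particularly for the CD4 losses and for weak CD8 responses, so try it in known responders first. Titrate both fractions with matched DMSO, and compare bound CD8 cells against CD4-depleted PBMCs from equal starting numbers. If you have a cytometer, look for over 95% CD8 depletion. Include a common viral CD8 epitope pool, though some donors will not recognize it. Revalidate for different beads, longer peptides or other cytokines, and do not assume whole proteins will work.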